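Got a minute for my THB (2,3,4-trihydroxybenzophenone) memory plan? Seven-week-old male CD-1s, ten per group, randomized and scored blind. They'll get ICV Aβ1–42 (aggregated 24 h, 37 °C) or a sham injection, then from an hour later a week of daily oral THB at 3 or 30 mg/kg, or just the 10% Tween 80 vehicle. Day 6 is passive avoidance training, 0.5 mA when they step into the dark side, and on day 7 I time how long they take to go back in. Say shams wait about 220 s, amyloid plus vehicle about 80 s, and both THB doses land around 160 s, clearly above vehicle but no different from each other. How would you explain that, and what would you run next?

Suppose the conclusion that THB protects memory later proved wrong, despite good shams, randomization and blinding. The step those controls cannot see is training, when amyloid and drug are both present and each mouse is assumed to feel the same shock.

For shock sensitivity to explain the pattern, amyloid would have to blunt the shock substantially, and THB would have to reverse that or heighten pain enough to double latency. That is possible but unlikely. A 0.5 mA shock is normally well above the flinch threshold, and any ordinary analgesic effect of THB would weaken learning and shorten latency, opposite to the result.

Sedation could also delay entry, but an extra 80 s of sluggishness should be conspicuous in the day 6 latencies before the shock, and would probably worsen at the tenfold higher dose. Similar training latencies would largely dismiss it.

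The likeliest reading is therefore partial protection against amyloid-induced memory impairment, recovering about 57% of the deficit. The matching doses suggest a plateau by 3 mg/kg, from a saturated effect or limited absorption, although ten mice per group could miss a modest difference. Because dosing begins after an hour, this shows prevention rather than reversal, plausibly through antioxidant action or interference with aggregates.

The next experiment should test 0.3, 1 and 3 mg/kg with plasma and brain levels, a sham plus THB group, and a shock-free task such as object location. Hippocampal amyloid, synaptic and oxidative markers would then begin to separate the mechanisms.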